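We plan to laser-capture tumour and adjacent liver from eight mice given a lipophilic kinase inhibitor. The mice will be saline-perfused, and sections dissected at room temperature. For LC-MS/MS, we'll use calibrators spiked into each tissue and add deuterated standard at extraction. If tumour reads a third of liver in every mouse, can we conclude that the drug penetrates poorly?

Residual blood is the usual objection, but your perfusion largely deals with that. I'm more concerned that your standards join the samples partway through. A standard reports only on the steps it experiences, so if two materials lose different shares beforehand, the gap passes for a real difference.

Your standards miss sectioning and dissection, and never have to be released from within tissue. If tumour yields less of its drug than liver, you would infer a barrier that may not exist, and all eight mice would agree. In liver tumours this is only a suspicion. In diseased lung, though, microdissection can under-measure tissues unequally enough to reverse their ranking, probably through instability or poor extraction.

Before comparing, anchor both tissues to conventional homogenates from the same mice, trimming the liver away from the tumour. For each tissue, divide the microdissected concentration by the homogenate concentration and take the geometric mean across mice. Multiply your raw tumour-to-liver ratio by the liver factor over the tumour factor, carrying both uncertainties forward. Claim lower tumour exposure only if the corrected interval stays below one.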